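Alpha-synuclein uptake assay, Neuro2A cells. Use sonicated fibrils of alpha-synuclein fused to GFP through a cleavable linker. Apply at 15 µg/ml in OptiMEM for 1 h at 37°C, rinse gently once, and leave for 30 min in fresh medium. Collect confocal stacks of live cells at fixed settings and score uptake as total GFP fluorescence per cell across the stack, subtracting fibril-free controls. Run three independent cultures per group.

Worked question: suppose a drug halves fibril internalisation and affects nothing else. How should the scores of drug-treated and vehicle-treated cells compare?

Let's split the fluorescence we count into two pools, fibrils inside the cell and fibrils on its surface. The drug halves only the first, but summing the stack collects both. Fibril-free controls remove autofluorescence and leave the surface pool untouched.

How big is that pool? We could ignore it if it were roughly a tenth of the signal or less. However, alpha-synuclein fibrils bind heparan sulphate and membranes through many contacts at once, so one gentle rinse will remove little of what is attached. Thirty minutes in fresh medium is unlikely to clear it, and the linker does nothing unless we add its protease. We should expect surface fluorescence to rival or exceed internal fluorescence.

We also lose some internal signal because GFP dims in acidic endosomes and lysosomes. That alone would scale both groups similarly, but here it gives the fully bright surface pool more weight.

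As a rough illustration, 70 units outside and 30 inside become 70 and 15 with the drug, a fall of only 15%. Even equal pools give just 25%, and any blocked fibrils that stay on the surface shrink the difference further.

So we expect drug-treated cells to score well above half the vehicle value, perhaps barely below it. We should strip external GFP with the linker's protease and wash, or quench it with trypan blue, just before imaging. Cells exposed at 4°C can confirm that the surface signal disappears. The remaining scores should then approach the true one-to-two ratio.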